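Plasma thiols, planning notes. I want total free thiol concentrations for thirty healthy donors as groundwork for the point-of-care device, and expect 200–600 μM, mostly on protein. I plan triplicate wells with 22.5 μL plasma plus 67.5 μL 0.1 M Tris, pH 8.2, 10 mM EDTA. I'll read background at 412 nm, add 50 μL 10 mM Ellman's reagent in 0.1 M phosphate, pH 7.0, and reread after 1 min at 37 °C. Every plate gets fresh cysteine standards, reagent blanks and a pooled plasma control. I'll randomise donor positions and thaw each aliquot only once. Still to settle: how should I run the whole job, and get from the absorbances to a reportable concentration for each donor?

Each accessible thiol releases one yellow TNB, so the corrected rise at 412 nm should give total free thiol directly. Plasma is diluted 6.2-fold in the final 140 μL, putting 200–600 μM at 32–96 μM in the well. With a path of roughly 0.4 cm, I expect net absorbances of about 0.2–0.55.

The question is whether one minute is enough, since albumin's partly buried Cys34 reacts more slowly than free cysteine and an unfinished reaction would read low. However, the final reagent concentration is 3.6 mM, at least a 37-fold excess, and the mixture is warm and around pH 7.5. Taking a rough rate constant of a few tens per molar per second gives a half-time of about 5–10 seconds. One minute therefore leaves a few percent unreacted at most, comparable to pipetting error. The timing can stay.

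For the run, I will collect all samples with the same anticoagulant, separate plasma promptly, note any haemolysis and store at −80 °C. Ninety donor wells plus controls need two plates, with fifteen donors each. Cysteine standards at 0, 100, 200, 400, 600 and 800 μM go in as 22.5 μL, exactly like plasma. I will prewarm, read background, add reagent by multichannel, mix and reread with consistent timing.

For each well, I will subtract the first reading from the second, then subtract the mean change in the reagent blanks. Background needs no volume correction, because the longer path offsets its dilution. Each plate's standard line then gives plasma concentration directly, with no further dilution factor. I will repeat triplicates with a CV above 10% and require the pooled control to agree within about 10% between plates.

The one-minute assay stands, and each donor's result is the triplicate mean and SD, reported as μM total free thiol.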